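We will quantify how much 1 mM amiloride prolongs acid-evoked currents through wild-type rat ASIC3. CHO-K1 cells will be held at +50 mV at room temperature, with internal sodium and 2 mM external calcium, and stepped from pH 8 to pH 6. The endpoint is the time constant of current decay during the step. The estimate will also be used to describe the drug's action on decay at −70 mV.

Transferring a result between these voltages would fail for amiloride's shift in steady-state desensitization, which is almost absent at +50 mV with internal sodium. Our endpoint, however, is desensitization from the open state, and amiloride's slowing of that process does not change with voltage.

We will fit each decay with an exponential plus a constant, divide the time constant in drug by the same cell's control value, and report the geometric mean ratio with its confidence interval. Recording will proceed at +50 mV, and the ratio will be applied to −70 mV.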